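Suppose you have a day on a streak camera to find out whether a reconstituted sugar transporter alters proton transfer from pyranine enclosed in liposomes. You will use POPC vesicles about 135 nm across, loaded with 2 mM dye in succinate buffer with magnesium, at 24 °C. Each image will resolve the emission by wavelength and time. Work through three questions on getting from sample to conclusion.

**1. What should the transporter sample be compared with, and why?**

Compare it with identically loaded vesicles that lack the protein. The familiar rate of about 9 ns⁻¹ describes dilute pyranine in plain water. Dye enclosed in POPC vesicles of this kind shows roughly half that apparent rate with no protein present, and changing the detector does not remove the difference. A comparison with water would make even an inert transporter look like an inhibitor of proton transfer.

**2. How do you obtain the two rates?**

For each preparation, rehydrate 5 mg POPC in buffer containing 2 mM pyranine and extrude through 100 nm pores. Reconstitute the transporter into one. Only then run each over a Sephadex G-25 NAP-10 column. This step is essential, because the camera also collects light from outside dye, whose fast decay masks the slower one.

Excite at 400 nm and extract the time profile at 470 nm. Fit its initial fall with a decay convolved with the camera's measured response. A sensible first guess is 5 ns⁻¹, but the rate must be allowed to vary. Subtract the protein-free rate from the transporter rate.

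**3. Would slow decay in the protein-free vesicles show that pyranine binds lipid?**

No. Membrane contact is one candidate, alongside concentrated dye, magnesium pairing, and local pH or buffering. Limited time resolution might also enlarge the gap. To narrow things down, measure dilute dye in water and a thin cell of lipid-free loading solution at lumenal pH, with the same camera and fit. A water value well below 9 ns⁻¹ means the response or fit needs correcting first. An equally slow loading solution could account for the effect without lipid, while slowing confined to vesicles implicates encapsulation without proving binding. In either event, judge the transporter against the filtered, protein-free vesicles.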